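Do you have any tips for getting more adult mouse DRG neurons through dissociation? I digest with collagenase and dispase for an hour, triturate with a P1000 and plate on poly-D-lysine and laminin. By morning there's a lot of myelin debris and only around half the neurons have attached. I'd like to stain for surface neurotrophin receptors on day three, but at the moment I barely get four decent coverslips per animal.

My best bet is that trituration is damaging the neurons, with myelin then hindering attachment. I'd triturate more gently and add a BSA cushion.

Collect ganglia from all spinal levels into cold HBSS, ideally within 45 minutes, and trim the roots closely, since they supply much of the myelin. After digestion, use two or three fire-polished, BSA-coated Pasteur pipettes of decreasing bore, with five to ten slow strokes each and no bubbles. Let the chunks settle and collect the supernatant between rounds, so freed neurons aren't sheared again. If the ganglia resist, digest for another 15 to 30 minutes or try fresh collagenase.

Pass the suspension through a 100 µm strainer, layer it over 2 to 3 mL of 15% BSA and spin at about 300 g for 10 minutes with the brake low. Remove the myelin at the interface first, then the remaining liquid, and keep the pellet.

Coat with 100 µg/mL poly-D-lysine, rinse thoroughly, then apply 10 to 20 µg/mL laminin for two hours at 37°C without letting it dry. Plate 1,000 to 2,000 neurons in a 50 µL drop on each 12 mm coverslip, which stops them being lost to the surrounding plastic. After one to two hours, gently add warm Neurobasal-A with B27 and glutamine. Ten or more coverslips per mouse is a reasonable target.

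A trypan blue count before plating will locate any remaining problem. Few or dead neurons point to dissection or dissociation, while healthy neurons that later float point to the coating. For the former, try 10 to 20 minutes of papain at 20 U/mL before collagenase so less force is needed. For the latter, try acid-washed glass and fresh laminin, or thin Matrigel.

Adult neurons survive without NGF, so omit it if you can, since it drives TrkA internalization. For surface staining, apply an ectodomain antibody to live cells for 30 minutes at 4°C, then wash gently and fix.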